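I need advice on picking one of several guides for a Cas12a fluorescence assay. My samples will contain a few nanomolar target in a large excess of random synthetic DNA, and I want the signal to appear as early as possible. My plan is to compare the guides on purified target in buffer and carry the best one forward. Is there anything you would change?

Put the random DNA into the comparison. It slows some AsCas12a guides severalfold more than others, so the best guide in buffer can lose in your samples. Purine-rich seeds, the first eight spacer bases, are generally slowed least, so shortlist those, preferably with low GC content. Run each candidate in triplicate with your background at its working concentration, assembling the reactions as you will for real samples. Subtract no-target controls and find when each trace first exceeds half its maximum. Carry forward the guide that reaches that point soonest in background.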